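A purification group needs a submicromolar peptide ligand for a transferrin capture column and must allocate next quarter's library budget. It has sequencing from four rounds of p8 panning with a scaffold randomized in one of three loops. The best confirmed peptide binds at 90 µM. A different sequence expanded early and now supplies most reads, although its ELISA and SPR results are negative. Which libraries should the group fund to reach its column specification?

Read counts reflect multivalent capture and growth, compounded over rounds. Assays report only binding above their detection limits. Since 90 µM is already marginal, the dominant sequence could bind invisibly, and its starting affinity need not limit its descendants. It follows that both parents merit funding. Because growth remains an alternative explanation, check the unconfirmed one by peptide competition and by panning single-position NNK variants with and without transferrin. Its unvaried loops were never optimized, so randomize each separately, fixing the original loop. Weak binding needs avidity, so fund p8 libraries first and p3 libraries after improvement.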